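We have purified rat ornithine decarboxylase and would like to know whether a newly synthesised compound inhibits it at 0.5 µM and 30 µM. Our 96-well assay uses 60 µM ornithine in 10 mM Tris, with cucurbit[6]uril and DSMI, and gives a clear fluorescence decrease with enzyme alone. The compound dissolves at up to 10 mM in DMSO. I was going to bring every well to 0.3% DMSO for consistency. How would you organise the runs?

Handle the two doses differently, because DMSO takes the dye's place in cucurbit[6]uril. Around 0.056% halves the fluorescence, and topping everything up to 0.3% would leave all wells with about a sixth, obscuring any inhibition.

First, measure how far saturating putrescine lowers the signal across a DMSO series, with dye-only wells alongside. I assume below that 0.005% is harmless, but that has not been widely verified.

For 0.5 µM, dilute your stock 20,000-fold overall. This gives 0.005% DMSO, so you can record continuously against a control at the same level.

For 30 µM, incubate compound and vehicle reactions without reporter. Dilute timed samples at least 60-fold into the reporter and read straight away. Putrescine will then be 1 µM at most, so use standards containing equivalent ornithine and solvent to settle the enzyme amount and timing.

In both formats, include compound without enzyme to reveal host binding. Proceed once enzyme-free vehicle wells resemble solvent-free ones before and after a putrescine spike. Compare each dose with its own control.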